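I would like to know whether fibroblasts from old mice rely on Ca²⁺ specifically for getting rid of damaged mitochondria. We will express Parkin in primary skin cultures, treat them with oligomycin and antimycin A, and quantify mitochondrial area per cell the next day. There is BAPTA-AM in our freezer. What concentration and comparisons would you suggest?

Most people would add 10 µM and take retained mitochondria as the answer. In Parkin-overexpressing RPE1 cells, however, that dose markedly weakens general autophagic flux, which clearance depends on. With CCCP in that line, 5 µM inhibits clearance without measurably affecting flux. Your cells and trigger differ, so treat 5 µM as a starting point and test flux first.

Give replicate wells vehicle or each candidate dose, with and without oligomycin and antimycin A, all with and without 200 nM bafilomycin A1. Blot for lipidated LC3. Bafilomycin has to produce an obvious gain in vehicle. Accept a dose that preserves this gain, and step down and repeat if it diminishes. A subtle loss can still go unseen. Quantify mitochondrial area in sister wells without bafilomycin.

If every dose that inhibits clearance also reduces flux, leave out any mitophagy-specific claim from the chelator. If one inhibits clearance and spares flux, it might still act off-target. Use that dose, and test the role of Ca²⁺ separately by silencing the mitochondrial Ca²⁺ uniporter with its own flux control.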